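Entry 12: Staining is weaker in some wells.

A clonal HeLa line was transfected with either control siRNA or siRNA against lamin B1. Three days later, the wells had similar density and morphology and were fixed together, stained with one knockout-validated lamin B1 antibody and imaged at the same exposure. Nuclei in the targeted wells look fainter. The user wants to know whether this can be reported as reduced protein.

Yes, the usual interpretation applies. A second antibody becomes important when ranking different cell types, which may expose the same epitope unequally and so stain out of order. These wells contain one clone, processed together, so there is no difference in cell type to distort the comparison.

Outline nuclei using the DNA stain, subtract background from their mean intensities, and divide each targeted well's median by the matched control value. Summarize across independent transfections. Report a consistent decrease as knockdown, giving its size as the percentage loss of immunofluorescence signal.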